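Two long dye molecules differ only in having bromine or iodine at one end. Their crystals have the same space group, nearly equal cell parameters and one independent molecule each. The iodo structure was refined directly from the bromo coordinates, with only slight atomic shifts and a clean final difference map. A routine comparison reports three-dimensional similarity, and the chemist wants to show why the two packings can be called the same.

One set of coordinates describes both crystals in essentially the same cell. Every other molecule is generated from that set by symmetry operations and lattice translations. Since these also agree, every molecule has a counterpart, and every layer stacks correspondingly.

A 3-D XPac match misleads when it covers alternate molecules while those between them differ. A small Mercury overlay misleads when matching double layers stack differently. The shared coordinates, cell and symmetry leave room for neither case. The chemist can accept the routine result and call the dyes isostructural.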